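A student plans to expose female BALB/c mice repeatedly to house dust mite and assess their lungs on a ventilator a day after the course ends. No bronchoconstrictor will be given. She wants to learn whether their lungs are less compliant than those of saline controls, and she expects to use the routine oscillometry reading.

Compliance values come from moving air into lungs and relating volume to pressure, so they reflect the maneuver performed.

**What will her routine reading show?** It will be nearly normal. Partial loops from air-filled lungs fall only slightly, but full-range loops from degassed lungs show about a third less compliance.

**What should she do?** After her other measurements, she should degas the lungs by oxygen absorption under deep anesthesia, which is terminal, then inflate to 40 cmH₂O and deflate to −10 cmH₂O.

**What should she report?** She should present full-range compliance as her primary outcome and claim a loss for that maneuver only.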